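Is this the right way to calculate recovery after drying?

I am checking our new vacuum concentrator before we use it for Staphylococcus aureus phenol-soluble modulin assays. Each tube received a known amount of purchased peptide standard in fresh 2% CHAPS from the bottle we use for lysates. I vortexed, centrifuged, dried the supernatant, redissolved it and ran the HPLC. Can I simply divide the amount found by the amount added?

Yes, that calculation is right for these tubes. The time to worry is when S. aureus cells have been lysed before CHAPS extraction. A cleared lysate can give less of these peptides than a wash of intact cells, perhaps because released proteins or lipids take them out of solution. Your tubes contain only standard and fresh detergent, so there is no cell material to cause that loss, and you know the starting amount.

Convert each peak area to injected mass using that peptide's calibration curve. Divide by the fraction of supernatant you carried forward and by the fraction of the final solution you injected. This gives the amount found per original tube. Percent recovery is then 100 × amount found / amount added.

Run a CHAPS blank to confirm that nothing overlaps your peaks, and report the mean and spread across replicate tubes. The figure covers all the handling you described. To isolate the drying and redissolving steps, compare it with a matched aliquot that was never dried.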